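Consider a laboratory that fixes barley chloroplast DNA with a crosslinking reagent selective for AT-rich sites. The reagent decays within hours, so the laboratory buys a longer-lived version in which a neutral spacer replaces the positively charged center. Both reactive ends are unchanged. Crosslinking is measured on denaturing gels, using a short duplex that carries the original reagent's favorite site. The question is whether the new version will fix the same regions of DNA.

One duplex cannot settle this, because the new reagent may prefer sites that the original rejects. A cationic hydrogen-bond donor is drawn into the AT-rich minor groove and clashes with guanine amino groups. Deleting it removes both an attraction and a barrier, leaving the scaffold's own preferences to decide. The order can therefore invert.

Prepare matched duplexes with one candidate site each, introducing single and double GC substitutions at central, reacting and flanking positions. Treat all of them with both reagents at the same pH, keeping each reagent below saturation on its own best substrate. Divide crosslinked intensity by the sum of crosslinked and uncrosslinked intensity, and rank the duplexes separately for each reagent.

Next, locate the modified bases by heat depurination, piperidine cleavage and fragment analysis, which also reveals adducts confined to one strand. Confirm the intact duplex's added mass, although this cannot distinguish isomers. Substitute the reagent only if rankings and reaction sites agree, including at rejected sites.

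Evidence for inversion is limited, and it is less plausible when the replaced group never touches DNA.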